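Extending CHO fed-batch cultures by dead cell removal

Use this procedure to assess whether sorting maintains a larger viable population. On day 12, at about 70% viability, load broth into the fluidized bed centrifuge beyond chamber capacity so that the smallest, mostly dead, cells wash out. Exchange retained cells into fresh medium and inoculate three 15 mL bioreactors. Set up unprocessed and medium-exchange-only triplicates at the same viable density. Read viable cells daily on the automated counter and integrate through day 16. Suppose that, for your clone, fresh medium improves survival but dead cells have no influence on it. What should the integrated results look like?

A fluidized bed centrifuge holds cells where centrifugal force balances an opposing flow of liquid. Settling velocity rises roughly with the square of diameter, so when the chamber is overloaded, the small, shrunken dead cells escape first and the larger viable cells tend to stay. The procedure thus both removes dead cells and replaces spent medium. The medium-exchange-only control separates these two effects.

Because the separation depends on size, it is reasonable to wonder whether cell counts compare the cultures fairly. Losing some small viable cells, or changing the osmolality, could shift mean diameter, and a 3% increase would mean roughly 9% more volume per cell. However, the quantity being assessed is the number of viable cells, all arms start at the same viable density, and the counter will still count slightly larger cells correctly. Both exchanged arms also receive the same medium. Size would have to alter survival or division substantially over just four days to change the comparison, and a modest shift in late-stage cells that are barely dividing is unlikely to do that.

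The sorted and medium-exchange-only cultures should therefore give similar integrated viable cell densities from day 12 to day 16, within replicate scatter, and both should exceed the unprocessed cultures. The three curves begin together, after which the unprocessed cultures decline faster in their spent medium. The size of that gap depends on how strongly the clone responds to fresh medium.

The sorted cultures will show a higher percentage viability from the outset, simply because dead cells have been taken out of the denominator. This adds nothing to the viable cell integral. For this clone, the gain over unprocessed broth comes from the fresh medium, and medium exchange alone should deliver it.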